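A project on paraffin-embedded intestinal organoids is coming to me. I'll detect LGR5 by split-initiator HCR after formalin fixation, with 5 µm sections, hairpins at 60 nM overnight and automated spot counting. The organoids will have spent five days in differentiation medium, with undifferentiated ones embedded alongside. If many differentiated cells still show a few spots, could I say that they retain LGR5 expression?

I'd be trusting the low end of a count after hours of amplification with excess reagent. That is where signal made without a target is most easily mistaken for a trace of the real thing.

Paraffin tissue can show such signal under these conditions, probably because leftover hairpins adhere or assemble on their own. For organoids it's only a suspicion, but it would make complete shutdown look partial.

Before claiming retention, I'll vary the hairpin concentration. Dropping to 6 nM each, still for 12 to 16 hours, reportedly gives cleaner, countable spots in tissue. I'll test 6, 20 and 60 nM on adjacent sections, each against a no-probe control, and pick the lowest that preserves detection in undifferentiated organoids. Real residual expression should stay above its matched control at that concentration.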